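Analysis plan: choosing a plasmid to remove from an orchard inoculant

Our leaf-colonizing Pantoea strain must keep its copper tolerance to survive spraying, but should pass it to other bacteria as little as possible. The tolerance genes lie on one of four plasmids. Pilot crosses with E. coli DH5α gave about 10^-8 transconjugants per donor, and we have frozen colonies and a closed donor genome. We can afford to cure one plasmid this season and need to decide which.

The choice depends on finding the exit routes. At this frequency, transconjugants may hold rare rearrangements, and the recipient can determine which are recovered. The frozen colonies could all implicate one plasmid while another also exports the genes. We would then cure the first and wrongly consider the problem solved.

1. We will divide each of four independent donor cultures among counterselectable DH5α, HB101 and a non-K-12 laboratory strain. The first two are both recA-deficient, but that does not make them interchangeable.

2. We will test 29 colonies per recipient, drawn across matings, for the tolerance genes and all four replicons. By n = ln(0.05)/ln(1−p), this gives a 95% chance of finding a 10% class within that recipient, provided the colonies are independent. Tallies will stay separate, and disagreement will prompt a fourth recipient.

3. We will compare long reads of each product with the donor genome. A slightly larger plasmid that has acquired the genes suggests transposition, and two replicons on one molecule indicate fusion. A solitary replicon may still have needed help.

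4. We will transform each product into one plasmid-free host and mate it with a shared recipient and its original recipient. A steep rise would suggest that a rare rearrangement creates a readily spreading plasmid, making the pilot frequency falsely reassuring. No transfer would suggest helper dependence. Dividing the initial frequency by the conjugative plasmid's own frequency will approximate the rearrangement frequency.

5. We will test the original tolerance plasmid alone, with each suspected helper, and with a transfer-defective version of that helper. Transfer only with the intact helper establishes dependence. Negatives will carry detection limits.

We will cure a plasmid if all observed routes require it, then retest with every recipient. Otherwise we will report that one removal is insufficient. Support for recipient effects is narrow and inconsistent, so step 2 serves as our own check. Its proportions will not be read as orchard rates.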